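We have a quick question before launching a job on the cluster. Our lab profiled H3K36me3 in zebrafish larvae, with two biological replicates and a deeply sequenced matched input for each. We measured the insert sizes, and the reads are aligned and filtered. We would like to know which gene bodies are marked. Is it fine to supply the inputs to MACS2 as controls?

Yes, supply them. With narrow transcription factor peaks, a sparse input can understate background and add weak calls, so a run without it is a useful comparison. H3K36me3, however, extends across gene bodies. Without input, MACS2 would estimate background from the surrounding 10 kb of ChIP, counting your real signal against you. Your deep inputs are the appropriate reference. Run each replicate with its input after `-c`, using `--broad`, a zebrafish effective genome size and `--nomodel --extsize` set to your insert length. Then overlap the reproducible domains with genes.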